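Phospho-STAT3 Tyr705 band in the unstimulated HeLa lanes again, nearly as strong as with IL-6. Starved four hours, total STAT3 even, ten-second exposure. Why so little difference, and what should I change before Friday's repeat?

My best bet is real basal phosphorylation from autocrine IL-6, which builds up in dense HeLa cultures despite starvation. Saturation or weak stimulation could also hide the difference.

1. Before Friday, I'll rerun the lysates at 5 and 15 µg with milder ECL, since even ten seconds can saturate. If a gap opens, it was detection.
2. To lower the baseline, I'll use cells at 60 to 70% confluence, starve overnight and refresh the medium two hours before stimulating.
3. I'll give fresh IL-6 at 50 ng/mL for 15 minutes, with and without 100 ng/mL soluble IL-6 receptor, which can be limiting.

One unstimulated well gets 1 µM ruxolitinib for an hour. If the band disappears, it's basal JAK signalling. If it stays, I'll try another antibody.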